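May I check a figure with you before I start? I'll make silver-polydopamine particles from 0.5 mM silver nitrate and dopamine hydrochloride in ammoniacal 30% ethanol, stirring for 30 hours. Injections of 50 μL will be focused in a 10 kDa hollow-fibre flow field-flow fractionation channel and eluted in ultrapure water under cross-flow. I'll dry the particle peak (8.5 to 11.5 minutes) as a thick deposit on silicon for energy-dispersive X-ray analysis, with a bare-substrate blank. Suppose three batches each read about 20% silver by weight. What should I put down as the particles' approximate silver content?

I first wonder whether the silver in that peak belongs to the particles, since X-ray analysis cannot tell metal from leftover salt. At 0.5 mM, each injection holds about 2.7 μg of silver, so a large unreacted share would matter if it reached the deposit. But dopamine readily reduces silver in ammonia, and it has 30 hours to do so. Any remaining ions or ammine complexes are far below the 10 kDa cutoff and should wash through the fibre wall during focusing and elution. The hydrochloride could give silver chloride, but ammonia and reduction both work against that, and a chlorine line would reveal it. I expect little carryover, and any ions held by the polymer are still part of the particles' silver content.

Next I ask what the quantification assumes. It was developed for flat, dense, homogeneous solids that are thicker than the beam's reach, whereas this is a rough, porous mixture of metal and light elements. The particles should nevertheless be small relative to the roughly micrometre-scale sampling volume, so an area scan averages over many of them. A thick deposit limits the substrate contribution, and silicon does not overlap the silver L lines. Roughness, uncertain carbon and oxygen corrections, and undetected hydrogen could shift the result by roughly several percentage points. That rules out a precise figure but leaves an approximate one useful, provided carbon, nitrogen and oxygen are included in the total and silicon is excluded.

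I would put down about 20% silver by weight for the dried, fractionated particles, labelled as a semi-quantitative EDX estimate of total silver. Most of it is probably metallic, although this measurement does not establish its oxidation state.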